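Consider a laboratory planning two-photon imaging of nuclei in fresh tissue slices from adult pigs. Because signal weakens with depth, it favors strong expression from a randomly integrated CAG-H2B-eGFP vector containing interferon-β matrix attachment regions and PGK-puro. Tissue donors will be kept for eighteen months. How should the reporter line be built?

Whatever the microscope, the donors must reach adulthood. This vector can produce well-labeled piglets that develop disabling neurological disease at three to five months, possibly from excess fusion protein. Instead, insert IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, omitting CAG and the accessory elements. Such pigs are fertile, labeled across tissues, and free of the disease through at least two years. Cultured cells are about half as bright, so check imaging settings at the required depth. Build the knock-in, and follow founders into adulthood before enlarging the herd.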